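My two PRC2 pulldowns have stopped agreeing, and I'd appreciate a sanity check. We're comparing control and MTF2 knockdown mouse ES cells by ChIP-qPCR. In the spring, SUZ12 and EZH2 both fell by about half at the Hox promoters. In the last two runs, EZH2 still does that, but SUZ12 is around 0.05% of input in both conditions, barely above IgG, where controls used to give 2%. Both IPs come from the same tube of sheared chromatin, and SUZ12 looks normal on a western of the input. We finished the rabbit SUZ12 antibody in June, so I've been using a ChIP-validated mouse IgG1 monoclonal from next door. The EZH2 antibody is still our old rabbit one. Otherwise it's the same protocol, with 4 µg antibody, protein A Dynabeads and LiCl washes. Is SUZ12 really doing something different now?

Probably not. The likeliest problem is that mouse IgG1 binds protein A poorly, whereas rabbit IgG binds it well. Your new antibody is probably finding SUZ12 and then being lost in the washes. That explains why even the controls are at background, while the normal EZH2 result says the chromatin is fine and PRC2 is still there.

Switch to protein G Dynabeads, using about 30 to 40 µl for your 4 µg of antibody. They also bind rabbit IgG well, so you can use them for both IPs. If you only have protein A, preload the beads with about 5 µg of rabbit anti-mouse IgG as a bridge, wash them, and then add the monoclonal. Your neighbors may be able to spare some beads, and it's worth asking which ones they use.

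To confirm it, split one batch of control chromatin and run the monoclonal on protein A and protein G side by side. Include EZH2 as the positive control and a mouse IgG1 isotype control on protein G, then assay two Hox promoters and a negative region. Keep the unbound fractions, since a blot with anti-mouse secondary will show whether the antibody stayed in the protein A supernatant.

If protein G doesn't rescue it, the aliquot may have gone off, or the epitope may be masked under your fixation conditions. Try the antibody on your neighbors' chromatin, if they have some that works. Success there points to your fixation or buffers, so compare formaldehyde time and SDS concentration. Failure points to the aliquot. The fallback is to reorder the original rabbit antibody.

Once the signal is back, repeat control and knockdown together. The monoclonal may not give exactly 2% of input, so look for the roughly twofold drop and avoid pooling raw values across antibodies. I'd record the last two SUZ12 runs as technical failures and keep their EZH2 data.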